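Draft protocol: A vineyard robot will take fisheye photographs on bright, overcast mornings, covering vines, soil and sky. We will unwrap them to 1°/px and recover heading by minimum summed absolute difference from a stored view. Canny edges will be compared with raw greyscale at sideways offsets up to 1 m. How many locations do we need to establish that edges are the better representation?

Comments: The two arms differ in more than the property under test, since one also blanks out a dominant background. Such a difference recurs in every replicate, so more sampling only makes a confounded estimate more precise.

Edge detection erases uniform sky. Raw matching retains it, and probably locks on to nearby vine silhouettes, which change quickly with position. You could get a convincing win for edges that sky removal alone would reproduce.

A bright sky handicaps raw greyscale in simulated tussocks, where zeroing it can bring pixels level with edges at 1°/px. For vineyard photographs this is a suspicion, so settle it with a pilot before fixing the sample size.

1. Choose a sky threshold from the intensity histogram, and confirm that it spares pale soil.
2. Zero the sky in stored and current views, checking that its contrast with the terrain falls.
3. For edges, raw pixels and adjusted pixels, find the offset at which 10% of locations err by more than 22.5°.
4. Size the main experiment on the paired differences between edges and adjusted pixels, and credit edges only for winning that comparison.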